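A hasty reader would reject a plant transposon insertion seen from only one of its two ends. Yet PCR and sequencing can recover the ends very unequally, probably because neighbouring sequence affects amplification and alignment. Demanding both discards real insertions even in deep data.

Likewise, the original nCounter human microRNA panel can, for unknown reasons, miss miR-124 in induced neurons where it is the commonest microRNA. Expected species therefore need checking by quantitative PCR. In both cases, what goes unseen depends on its sequence as well as its abundance.

Exercise.

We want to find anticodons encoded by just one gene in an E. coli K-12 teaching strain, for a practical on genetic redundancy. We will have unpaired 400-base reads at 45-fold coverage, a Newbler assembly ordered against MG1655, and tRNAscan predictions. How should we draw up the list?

Solution. Calling a gene unique means trusting that any other copies would have been seen. Where recovery is uneven, that trust fails. Here assembly does the filtering, and genes within long repeats correspond to the missed junction or microRNA. A lone survivor could look unique, while other anticodons could seem absent altogether.

The analogy cannot tell you the extent, which must be learned. Such drafts contain roughly 46 of K-12's 86 tRNA genes, with no gain from added coverage. Arrays that break contigs usually leave no representative, and most tRNAs in rRNA operons are missing too.

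Draw the candidates from the finished reference instead. Mark every tRNA in an rRNA operon or a repetitive array about a read long or longer, and score it as unresolved if the draft lacks it. Where your strain's copy number matters, sequence across those loci with spanning reads before listing any gene as unique.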